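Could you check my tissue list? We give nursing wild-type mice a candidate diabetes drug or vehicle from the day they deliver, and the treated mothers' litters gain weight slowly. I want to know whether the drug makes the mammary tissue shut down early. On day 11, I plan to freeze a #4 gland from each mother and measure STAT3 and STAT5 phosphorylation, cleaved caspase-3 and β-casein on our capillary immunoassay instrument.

Add the thoracic #3 gland from every mother, and give it the same priority as #4. Even with systemic dosing, you cannot assume that all pairs respond alike. They can regress separately, so a normal #4 lysate could come from a mouse that is losing secretory tissue elsewhere.

1. Log suckled teats and pup losses, then photograph all five pairs at necropsy.
2. Weigh #3 and #4, however small. Also take any odd-looking gland and its vehicle counterpart.
3. Freeze a consistent side, removing muscle from #3 and the lymph node from #4. Fix the opposite side to count alveoli and nuclei. If the sides differ, split each gland.
4. Run every target on separate lysates, because pooling would dilute a local change.
5. Compare drug with vehicle at each position, counting each mother once.

Call involution where fewer alveoli coincide with higher pSTAT3 and cleaved caspase-3 and lower pSTAT5. The evidence for regional differences is narrow and comes from genetic work, so your paired samples will be the check on whether this drug produces them.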